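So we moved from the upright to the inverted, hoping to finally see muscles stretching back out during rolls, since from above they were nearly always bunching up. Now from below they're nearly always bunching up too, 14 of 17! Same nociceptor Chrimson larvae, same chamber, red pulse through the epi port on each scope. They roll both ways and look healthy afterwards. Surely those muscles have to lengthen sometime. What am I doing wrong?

You moved the stimulus along with the lens. Larvae tend to roll toward the side where their nociceptors are most strongly activated, so on both scopes the lit surface likely turns into the bend, while muscles lengthen on the side you can't see. That holds for either roll direction.

Stay on the inverted, but deliver the red pulse from above at matched intensity. This fix is unproven, so alternate it with epi pulses in about ten larvae, scoring whether the near muscles enter or leave the bend. Check that your emission filter blocks the red, and keep any blue excitation dim, since it also drives Chrimson.

If the bias persists, put Chrimson in the downstream Goro neurons, which can give both views, possibly by bypassing information about stimulus location. You could also try a slightly deeper chamber in case contact is constraining the roll, or add a second camera opposite the objective to catch both surfaces. Otherwise, budget about six rolls per lengthening view.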